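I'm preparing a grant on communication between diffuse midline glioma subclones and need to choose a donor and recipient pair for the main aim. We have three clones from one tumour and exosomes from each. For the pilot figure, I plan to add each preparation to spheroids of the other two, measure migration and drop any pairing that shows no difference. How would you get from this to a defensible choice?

Change the screen before dropping anything. Sibling exosomes do not noticeably change migration in untreated diffuse midline glioma spheroids, whereas they bring back some of the migration lost when GW4869 curbs exosome release. Your filter could eliminate useful pairs.

For every pairing, plate DMSO and GW4869 groups together, each with and without exosomes. Use 10 µM drug throughout, after verifying reduced release and preserved viability in each recipient. Give exosomes at 10 µg of protein per mL every one to two days. Take daily images, scale migrated area to initial area, and look for improvement over GW4869 alone.

A panel may ask why the effect needs the drug. The recipients' own exosomes might already saturate the response. Alternatively, the drug might slow cells by disturbing lipid metabolism, with lipids or proteins in the preparation compensating. Rescue cannot separate these explanations, and your choice doesn't depend on which is right.

Build the aim around a pair with repeatable rescue, and present the figure as evidence that donor exosomes support migration in inhibited recipients.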